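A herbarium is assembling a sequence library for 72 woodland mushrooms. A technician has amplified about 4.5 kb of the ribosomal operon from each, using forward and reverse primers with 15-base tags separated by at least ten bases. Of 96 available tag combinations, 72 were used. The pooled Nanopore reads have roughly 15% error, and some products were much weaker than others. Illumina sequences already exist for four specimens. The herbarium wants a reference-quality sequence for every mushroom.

The usual reasoning is that tags d edits apart tolerate k errors when 2k + 1 ≤ d, so four edits should be safe and the consensus should absorb any strays. However, the guarantee covers only correctly located tags with at most k errors. Noisy reads exceed that limit, searches match flanking sequence, and indels bring tags closer than mismatch counts imply. Four edits may more than double the reads while mixing specimens and making the average consensus about tenfold worse. Strict assignment therefore matters most.

1. Accept a read only if both tags match with two edits or fewer. Choose the primer tolerance separately.
2. Remove reads of poor quality or unexpected length, and tally the rest. Thirty per mushroom is the floor, and runs should deliver 100 or more.
3. Retry specimens below the floor at three edits. If that fails, sequence them again instead of moving to four.
4. Cluster each specimen's reads or search a local library. Other mushrooms from the pool suggest tag crossover. Moulds amplified from the tissue carry the correct tags, so strictness will not exclude them.
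5. Build and polish each consensus.
6. Repeat the sorting at several tolerances. Stay below the point where the share of reads in wrong taxa or the 24 unused combinations jumps. When a well-covered sequence changes, suspect the looser result.
7. Compare with the four Illumina sequences, both counting and ignoring indels. Expect about 0.1–0.2% error, often near indels.
8. Draw repeated random subsets, such as 20, 50, 100 and 300 reads, from well-covered specimens with references, and score each consensus. If error is still declining at the planned depth, sequence more.

The evidence behind these tolerances is limited, and not every specimen suffers equally. Recalibrate for more accurate reads, different tags, or software that removes foreign reads before assembly. If strict sorting costs too many reads, consider more widely separated tags of 20–30 bases next time.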